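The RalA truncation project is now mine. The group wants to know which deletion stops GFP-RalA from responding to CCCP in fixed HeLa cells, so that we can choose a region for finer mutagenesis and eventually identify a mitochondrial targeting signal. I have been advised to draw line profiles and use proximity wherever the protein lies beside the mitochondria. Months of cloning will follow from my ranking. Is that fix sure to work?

For detecting relocalization near mitochondria, yes. It cannot by itself identify a targeting signal.

Full-length GFP-RalA mainly forms puncta next to mitochondria after CCCP. Overlap misses these, going by hands-on experience rather than a measured comparison, so my positive control would look like a defective mutant. Proximity credits neighbouring signal whatever puts it there.

That also limits my conclusion. The puncta may be endocytic carriers, or CCCP may crowd vesicles and mitochondria around the nucleus independently. The index would rise either way.

I'll inspect every construct under each treatment and trace both channels, since a truncation need not share the full-length pattern. Matching peaks get overlap. For displaced peaks, I'll median-filter, top-hat-filter and threshold the channels, then average the masks. Each sliding window, initially 64 × 64 pixels, scores its mean nonzero value times the smaller channel-to-channel ratio, and each image gets the mean of its nonzero windows.

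I'll compare each construct with its identically scored vehicle control, using random fields from independent experiments, and nominate the region whose loss most reduces relocalization near mitochondria.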